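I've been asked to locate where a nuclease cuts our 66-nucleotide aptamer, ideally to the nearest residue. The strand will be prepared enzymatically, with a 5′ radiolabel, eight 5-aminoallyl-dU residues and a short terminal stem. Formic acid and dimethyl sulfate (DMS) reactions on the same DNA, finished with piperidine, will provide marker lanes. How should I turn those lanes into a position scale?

My ruler will itself be a set of reaction products, made from something the recipe wasn't designed for. Strong reagents may act at any susceptible site, so I could get more species than I intend. I remember that deprotecting a very electron-rich bromoarene with hydrochloric acid can also swap bromine for chlorine, probably through reversible bromination, leaving an impurity that proton NMR can miss.

The odd group in my case is aminoallyl-dU. If it adds rungs and I call each one a purine, I'll place the nuclease site too far toward the 3′ end.

I couldn't deduce its behaviour from that analogy, but it is known, on limited evidence, to be cleaved in both marker reactions. The mechanism hasn't been established. I'll therefore label the formic acid lane as A, G and aminoallyl-dU, and the DMS lane as G and aminoallyl-dU, using the sequence to distinguish the shared bands. Destroying residue n leaves n−1 labelled nucleotides, and I'll allow for the nuclease leaving a different end. Before placing its cut, I'll anchor on a recognisable cluster and check that the resolved bands match my full list.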